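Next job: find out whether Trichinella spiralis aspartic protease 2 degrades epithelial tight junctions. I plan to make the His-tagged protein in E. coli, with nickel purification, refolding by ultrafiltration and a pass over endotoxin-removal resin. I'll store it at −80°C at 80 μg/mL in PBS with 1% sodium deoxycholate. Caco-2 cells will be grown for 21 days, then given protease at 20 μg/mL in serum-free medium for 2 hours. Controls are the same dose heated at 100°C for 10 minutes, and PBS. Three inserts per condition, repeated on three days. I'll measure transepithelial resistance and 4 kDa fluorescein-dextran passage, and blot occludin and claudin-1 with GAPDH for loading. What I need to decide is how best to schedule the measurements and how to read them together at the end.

The obvious reading would be that falling resistance, rising dextran passage and loss of occludin and claudin-1 together show junction degradation. Dying cells would give the same pattern, though, so I need to know whether this preparation is toxic.

Going from 80 to 20 μg/mL is only a fourfold dilution, which leaves 0.25% deoxycholate, roughly 6 mM, on the cells. That is around the concentration at which it forms micelles, and is enough to damage membranes and strip cells over 2 hours without serum. Boiling does not destroy deoxycholate, so the heated control should leak badly too, while PBS stays intact. Comparing against PBS would falsely credit the protease, and comparing against heated protein would hide any real activity. Normalising to GAPDH cannot rescue blots from lysing cells.

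I should first remove the detergent, confirm that the protein remains soluble and active, and check that the matched final buffer leaves the monolayer intact. I can then read resistance at 0, 30, 60 and 120 minutes, collect basolateral dextran over the same period, and finish with LDH release and lysates. A pepstatin-treated protease control will test dependence on catalysis.

Leakage and protein loss with active enzyme alone, in viable cells, would support junction degradation, although direct cleavage would need testing on isolated proteins. As currently planned, the experiment would mainly measure detergent injury, and no schedule will fix that.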